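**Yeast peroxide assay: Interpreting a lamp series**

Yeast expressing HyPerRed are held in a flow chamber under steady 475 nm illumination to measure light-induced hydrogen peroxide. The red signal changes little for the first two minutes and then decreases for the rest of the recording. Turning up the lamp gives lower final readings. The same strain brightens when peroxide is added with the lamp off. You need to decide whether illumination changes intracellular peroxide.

**Likely cause:** Blue light is bleaching HyPerRed faster than oxidation brightens it. A stronger lamp accelerates the loss, so readings can fall while peroxide rises.

**Remedy:** Reproduce each exposure with cells carrying the unresponsive C199S variant. Convert both probes' readings to fractions of each cell's pre-illumination brightness. At every time point and lamp setting, divide the sensor fraction by the mean C199S fraction. Provided the probes bleach alike, values above 1 reveal peroxide as a shallower decline. Avoid detrending the sensor with its own fitted curve, which erases genuine signal.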